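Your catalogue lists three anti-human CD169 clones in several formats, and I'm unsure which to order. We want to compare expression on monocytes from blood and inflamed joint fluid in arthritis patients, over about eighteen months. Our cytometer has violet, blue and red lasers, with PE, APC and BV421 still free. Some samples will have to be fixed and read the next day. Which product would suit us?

I'd choose the PE conjugate of a clone validated for flow cytometry on human blood. Try 7-239 and 7D2 if they are among the three, though I can't confirm the listings or their fixation data here.

Clone 7-239 is widely used, but a cell's own sialic acids can partly mask CD169 from it, and sialylation may differ in inflamed joints. Whether this matters on patient monocytes is uncertain, so test each clone separately on both sample types, with and without neuraminidase. If treatment brightens mainly 7-239, choose 7D2, which is less sensitive to masking.

PE is bright, tolerates brief formaldehyde fixation and avoids tandem degradation, which suits a marker that is low on resting monocytes. APC is the better alternative if joint fluid cells are very autofluorescent or your panel spreads heavily into PE. BV421 is bright too, but myeloid autofluorescence is higher in the violet.

Stain fresh with Fc block and a fixable viability dye, fix in 1 to 2% formaldehyde for 15 to 20 minutes, then wash and store cold and dark. Start with small vials, titrate them on cells cultured overnight with interferon alpha, and compare fresh with next-day readings. If they differ, fix every sample. If you must fix before staining, test that separately, as epitopes can be lost.

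Filter joint fluid and give it its own fluorescence-minus-one control. If you thin it with hyaluronidase, check on blood that this leaves staining unchanged. For the full eighteen months, reserve one lot with sufficient shelf life and run PE calibration beads each session so that results stay comparable.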